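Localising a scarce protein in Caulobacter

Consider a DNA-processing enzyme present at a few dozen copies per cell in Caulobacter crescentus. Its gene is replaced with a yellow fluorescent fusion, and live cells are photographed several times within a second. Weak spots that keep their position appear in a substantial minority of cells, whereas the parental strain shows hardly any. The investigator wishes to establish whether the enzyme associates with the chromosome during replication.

The proper baseline for this measurement is a cell containing the free fluorophore. Although unbound molecules might be expected to blur into a haze, they can be scored as fixed spots in as many as a third of cells. The parental strain cannot reveal this, since it has no fluorophore. The cause is uncertain and findings differ among laboratories, so the size of the effect must be checked for each organism and instrument.

First, construct the baseline strain. Delete the enzyme's coding region from the fusion while retaining the promoter and translation signals, and check that brightness and growth are comparable. Repeat this for every promoter studied. This control has the greatest effect on the conclusion.

Second, determine sensitivity. Tag replisome subunits of known stoichiometry and find the smallest copy number that rises above background. Three copies may be visible where one is not.

Third, prepare cells that are not replicating, such as washed stationary-phase cells held in salts. Confirm that they do not grow and that the replisome standards lose their excess foci. Temperature shifts are less reliable because heat alone can lower the count.

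Fourth, record stable and transient foci separately in several independent cultures. Let f and b be the fractions of cells with stable foci in the fusion and baseline strains. If specific and background foci are independent, then

specific fraction ≈ (f − b)/(1 − b).

Differences of a few percentage points are comparable to replicate scatter. If position is also scored, compare it with the chance expectation, which is the total length of the scoring windows divided by nucleoid length.

Finally, interpret the controls together. Replication-associated binding requires an excess over both free fluorophore and non-replicating cells. An excess that persists without replication may reflect general DNA binding or slow diffusion, and leaves fork binding unresolved. No excess means that binding was not detected at the calibrated limit. It does not exclude fewer copies, short visits or binding at a minority of forks.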